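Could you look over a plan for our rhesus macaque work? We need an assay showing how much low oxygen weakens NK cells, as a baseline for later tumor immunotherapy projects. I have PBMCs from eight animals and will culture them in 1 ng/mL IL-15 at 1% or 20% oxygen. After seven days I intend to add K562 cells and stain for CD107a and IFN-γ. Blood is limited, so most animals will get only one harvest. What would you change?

Move the flow harvest to day 3, and keep the PBMCs whole. In human cultures, both responses are suppressed at that point, but by day 7 CD107a is about equal between arms and IFN-γ is higher in hypoxia. The likely reason for the reversal is that oxygenated controls divide and lose cytokine output, while hypoxic cells barely divide. The degranulation result is less well explained.

The human evidence is thin, and the timing may differ in macaques, so proceed as follows.

1. Label the cells with a division-tracking dye before seeding. Do not enrich the NK cells, since enriched cultures may show little difference against K562 on either day.
2. Pilot days 3 and 7 in the few animals with the most cells. Day 3 is a starting point and has not been shown to be optimal. Check whether your chamber is pressurized, because pressure can increase degranulation.
3. Challenge for five hours at each culture's own oxygen level, alongside wells without targets.
4. For each animal and marker, use the percentages of positive NK cells to calculate (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%). Report both arms as well, because a falling control raises this ratio without any hypoxic recovery.
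5. If IFN-γ is higher in hypoxia, compare cells that have divided the same number of times. A shrinking gap points to proliferation. Do this before calling any animal less sensitive to oxygen.
6. Use day 7 for proliferation and direct target death. Human NK killing remains impaired then, even though degranulation looks normal. Granzyme B staining is a useful supporting check if cells run short.

Once the pilot confirms early suppression, harvest the remaining animals on day 3. Repeat the pilot if you later switch to antibody-coated targets, high-dose IL-15 or feeder-expanded cells, all of which behave differently.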